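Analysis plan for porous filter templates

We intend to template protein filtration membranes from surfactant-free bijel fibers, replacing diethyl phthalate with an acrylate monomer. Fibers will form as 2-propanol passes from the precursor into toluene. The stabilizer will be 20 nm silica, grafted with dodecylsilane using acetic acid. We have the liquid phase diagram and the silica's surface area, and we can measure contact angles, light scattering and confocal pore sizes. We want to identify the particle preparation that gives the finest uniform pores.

The customary first move would be to vary the silane dose and select particles by contact angle. That would leave every batch near pH 3, where three water washes end. The resulting low charge carries into alcohol, and with diethyl phthalate it means pores about ten times wider than those obtainable at pH 7–8. Contact angles scarcely register the difference. Our primary factor will therefore be the final aqueous pH, crossed with functionalization.

We will prepare 13% and 17% batches, calculating silane moles as fraction × silica mass × specific area × silanol density / Avogadro's number. After grafting at 70 °C in ethanol, water and acetic acid, each will be washed three times in water and divided. One portion will remain unadjusted, and the others will be titrated to pH 7 and pH 8 with 0.1 M NaOH. Any portion exceeding pH 10 will be discarded because silica dissolves there.

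All portions will be centrifuged and redispersed twice in 2-propanol to 30–40 wt%. We will verify that size stays close to the primary diameter and that titration makes electrophoretic mobility more negative, accepting a small shift.

Precursors will contain 16 wt% particles, lie near the critical point of our phase diagram and be extruded identically into toluene. Reference fibers will use 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume.

The main outcome will be confocal pore size against radial position, with large cavities recorded separately. We will compare pH values within each grafting level and select a pairing only if both core and rim are fine. Our leading candidates are 13% at pH 8 and 17% at pH 7.

This expectation runs against simple electrostatic reasoning, lacks a proven mechanism and rests on one silica and liquid system. The unadjusted portions will show whether it holds for our monomer.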